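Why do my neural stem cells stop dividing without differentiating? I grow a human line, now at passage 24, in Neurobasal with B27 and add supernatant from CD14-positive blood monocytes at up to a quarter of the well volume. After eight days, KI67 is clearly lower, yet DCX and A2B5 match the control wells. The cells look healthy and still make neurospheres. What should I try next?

Most people would add more supernatant, but that leaves two possible obstacles in place. Neurobasal/B27 can obscure differentiation while allowing growth to slow, and cells at your passage may have lost their glial response despite making spheres.

Go back to a vial below passage 10. Test one supernatant batch in KnockOut DMEM/F-12 plus 2% B27 alongside your present medium, with dose-matched cell-free controls and a known inducer in both. Support for this comes from a single line, so keep both arms. Trust the negative only if it persists in both while the inducer works.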